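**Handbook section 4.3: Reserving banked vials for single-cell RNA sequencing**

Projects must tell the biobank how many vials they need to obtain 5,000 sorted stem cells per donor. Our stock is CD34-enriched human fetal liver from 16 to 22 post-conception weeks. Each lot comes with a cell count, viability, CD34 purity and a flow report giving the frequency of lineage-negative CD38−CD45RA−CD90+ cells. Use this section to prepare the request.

Lot reports are produced by discarding events stained by a pooled lineage cocktail and counting the remainder. Your vial estimate therefore inherits whatever that cocktail removed.

1. **Look for CD66c and CD33 in the cocktail.** Both are widely displayed by fetal liver CD34+ cells despite their myeloid reputation, so the report may undercount stem cells.
2. **Restain an aliquot with the lineage antibodies separated.** Pooling conceals which one is responsible. Include the stem markers, Fc block and fetal fluorescence-minus-one controls, since most cells may be positive.
3. **Measure the share of CD34+CD38−CD45RA−CD90+CD49f+ cells each antibody would exclude.** Existing evidence gives no usable percentages and does not establish function, so check every donor.
4. **Drop either antibody unless that share is negligible.** Ordering extra vials would restore cell numbers but leave the excluded cells missing from your sequencing.
5. **Calculate with the revised gate.** Divide 5,000 by the product of its frequency among CD34+ cells, viability, purity and recovery, because each reduces yield. Divide by cells per vial and round up.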